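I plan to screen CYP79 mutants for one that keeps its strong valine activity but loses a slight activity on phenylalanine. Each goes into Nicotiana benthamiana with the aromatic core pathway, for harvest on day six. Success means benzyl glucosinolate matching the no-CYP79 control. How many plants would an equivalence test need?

Your test treats equal totals as having equal sources. That fails whenever an added component can displace the background while contributing something of its own.

Here the host supplies roughly 1 nmol/g, which can disappear beside a vigorous valine-using CYP79, perhaps through competition. The evidence is slim, but your mutants are just that sort of enzyme. One matching the control could be making all of its benzyl product, and extra plants would only make you surer of a false success.

Before fixing numbers, add CYP79D2, which uses valine and isoleucine, with identical downstream genes and strain doses. Report unsubtracted values beside both controls and the detection limit. If CYP79D2 clears the background while a comparably active mutant retains the signal, suspect residual activity, and check for oxime in microsomes given phenylalanine alone. Any apparent loss holds only for this pathway, so retest with the aliphatic set.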